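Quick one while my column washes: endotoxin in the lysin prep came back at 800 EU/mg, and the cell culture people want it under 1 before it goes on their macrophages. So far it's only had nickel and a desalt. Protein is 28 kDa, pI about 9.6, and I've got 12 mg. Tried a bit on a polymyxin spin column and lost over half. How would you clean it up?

I'd rebind it to nickel and wash with Triton X-114, then polish by cation exchange if needed. If it's on nickel right now, add the wash before eluting. Use about 50 column volumes of wash buffer with 0.1% Triton X-114 at 4 °C, since it clouds near room temperature, then at least 20 volumes without detergent, and elute in endotoxin-free buffer. Try 2 mg first if the prep is already off the column.

At pI 9.6, your lysin probably binds LPS directly, which would explain why it stayed on the polymyxin. Keep 300 to 500 mM NaCl in the washes to weaken that interaction. The same binding makes a simple Q flow-through less dependable than the pI suggests.

You need about three logs of removal, so one pass may fall short. To polish, exchange into 20 mM HEPES at pH 7 with 50 to 100 mM NaCl, bind to SP resin, wash well and elute with a gradient to 1 M NaCl. The fallback is two or three rounds of phase separation with 1% X-114: 30 minutes cold, 10 minutes at 37 °C, then a warm spin, keeping the upper layer. Check that a small aliquot tolerates the warming.

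From the detergent wash onward, use pyrogen-free water and plastics and a fresh desalting column, because the old one will put endotoxin straight back. Retest at two dilutions with a spike recovery control, as both cationic protein and detergent can mask LPS, and recheck lytic activity. Give the cell culture people a blank taken through the same process too, since residual Triton can kill macrophages.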